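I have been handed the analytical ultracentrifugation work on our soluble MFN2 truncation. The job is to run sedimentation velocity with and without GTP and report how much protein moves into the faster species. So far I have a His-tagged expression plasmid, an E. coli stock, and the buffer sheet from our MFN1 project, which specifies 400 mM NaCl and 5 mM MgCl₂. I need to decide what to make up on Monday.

What I need first is a sample that starts as empty monomer. The centrifuge cannot tell me whether a dimer formed in my tube or came through the purification. MFN2 lets go of GDP roughly ten times more slowly than MFN1 and stays paired after hydrolysis, so the inherited sheet would give me mostly dimers, with bacterial nucleotide inside.

I will cross magnesium out of every buffer before gel filtration. I will also put NaCl up to 1 M for lysis and the nickel column, then dialyze overnight in the cold at 800 mM. Losing magnesium should weaken nucleotide binding, and salt may disrupt the dimer contacts. Their separate roles are untested, so I am doing both. Only the last column gets 150 mM KCl and 5 mM MgCl₂.

Before loading the rotor, I want light scattering to show about 50 kDa and HPLC of denatured protein to show no GDP or GTP. Slow sedimentation alone would not reassure me, since a GDP-bound monomer would look much the same.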